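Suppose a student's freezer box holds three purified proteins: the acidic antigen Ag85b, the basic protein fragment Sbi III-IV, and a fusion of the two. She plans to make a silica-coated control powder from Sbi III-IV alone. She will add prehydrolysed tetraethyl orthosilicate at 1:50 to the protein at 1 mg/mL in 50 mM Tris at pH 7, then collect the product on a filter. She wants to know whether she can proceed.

**When does this recipe give trouble?**

Acidic proteins can yield almost no filterable powder in Tris, even with a basic domain attached. Ag85b and its fusion behave this way, and 50 mM glycine at pH 7.4 captures them nearly completely.

**Does that apply to her control?**

It does not. Her reaction contains only the basic partner, which is captured in Tris and released intact.

**What should she do?**

Tris remains the right buffer for any protein that it captures and that comes back intact. She should make the powder as planned.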